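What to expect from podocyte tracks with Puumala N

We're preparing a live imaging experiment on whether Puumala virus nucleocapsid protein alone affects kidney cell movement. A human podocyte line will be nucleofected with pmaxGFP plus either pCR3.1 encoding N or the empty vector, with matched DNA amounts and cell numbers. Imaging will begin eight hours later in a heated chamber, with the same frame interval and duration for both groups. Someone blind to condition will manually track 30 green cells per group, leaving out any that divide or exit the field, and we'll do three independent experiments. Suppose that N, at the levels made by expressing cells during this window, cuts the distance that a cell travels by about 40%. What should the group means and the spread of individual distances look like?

A podocyte in this experiment is detached, electrically pulsed, loaded with DNA and replated. Over the following hours it reseals, attaches, spreads and begins making GFP and N. At eight hours some cells may still be settling, which could lower baseline movement. Both groups undergo the same treatment, however, and recovery would hide the effect only if controls moved little more than the tracking error. Attached, green cells followed for several hours should usually exceed that comfortably, and the supposition already grants enough N during this window.

A green cell has also not necessarily received the N plasmid. Plasmids delivered together usually enter the same cells, so the exceptions should be a minority. If roughly 80–90% of green cells express N, the observed reduction becomes about 32–36%. Half would have to lack N for the effect to shrink to 20%.

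Finally, a fast cell is more likely to leave the field and be excluded, which trims the control group more heavily. This would matter if a sizeable share of cells left, but podocytes generally move slowly relative to a low-magnification field. Recording exclusions by group will show whether the bias is appreciable.

The N group should therefore average about 60–70% of the control distance, with the same direction of change in all three experiments. For illustration, a control mean of 100 µm would correspond to roughly 60–70 µm with N. Individual distances should be broad, probably right-skewed and overlapping, with the N distribution shifted downwards and somewhat narrower in absolute terms, and no clean split into two populations. If the cell-to-cell standard deviation is roughly 40–50% of the mean, 30 cells give a standard error of about 7–9% of each mean, so the reduction should be visible despite some N cells outrunning some controls.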